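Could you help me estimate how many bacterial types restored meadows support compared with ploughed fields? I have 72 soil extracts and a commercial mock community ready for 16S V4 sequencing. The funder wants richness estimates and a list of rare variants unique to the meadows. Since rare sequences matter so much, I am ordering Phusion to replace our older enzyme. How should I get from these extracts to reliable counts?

Most people would buy the high-fidelity enzyme, filter the reads and count variants. However, fidelity does not predict chimeras, the PCR hybrids of related templates. Denoising clears most miscopied bases, while many chimeras survive filtering and inflate richness. First amplify your mock with both enzymes at your planned cycle number. Build all two-parent hybrids of its references, flag reads at least three bases nearer a hybrid than any reference, and compare the percentages flagged. Process your soils with the less chimeric enzyme if yield and denoised errors are acceptable, then compare richness at equal depth.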